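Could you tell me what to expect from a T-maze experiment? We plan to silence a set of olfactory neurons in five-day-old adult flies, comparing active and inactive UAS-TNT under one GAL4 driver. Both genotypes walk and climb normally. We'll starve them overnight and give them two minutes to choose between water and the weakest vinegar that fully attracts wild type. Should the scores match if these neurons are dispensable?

Most people would worry that the flies can't reach the odor, but their normal walking and climbing make that unlikely. I'd look instead at the fact that your groups descend from different effector stocks. Whatever a stock does unprompted travels with it into the experiment, and gets credited to the targeted manipulation.

Only your silenced flies inherit the active TNT line. If it dulls smell on its own, they will score lower even with dispensable neurons, and you will infer a requirement. In larvae approaching propionic acid, the active strain can apparently reduce attraction without any driver, despite backcrossing and a dose that saturates wild type. Leaky expression or the insertion site might be responsible. For adults and vinegar this is only a suspicion, but inactive TNT can't test it, having no active protein to leak.

Cross each TNT line to your background strain, and try those offspring and the driver with inactive TNT at several vinegar dilutions. Fix the lowest concentration that attracts all three strongly and equally, then run all four genotypes together. Call the neurons required at that dose only if silenced flies fall significantly below both the driver with inactive TNT and active TNT alone.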